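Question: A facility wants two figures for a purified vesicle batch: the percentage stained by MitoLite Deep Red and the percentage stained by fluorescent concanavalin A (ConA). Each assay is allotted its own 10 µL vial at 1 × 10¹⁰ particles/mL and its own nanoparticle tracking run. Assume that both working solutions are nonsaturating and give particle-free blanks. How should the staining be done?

Model answer: Dye clumps might be mistaken for vesicles, but the clean blanks set that worry aside. Using two probes on one batch also raises the possibility that one will obscure the other. Indeed, MitoLite detection can almost disappear during co-incubation with ConA, by a mechanism not yet established.

Any such interference requires the dyes to meet in the same sample. Here each has its own vial, and no figure for overlap is requested, so the vesicles stained with MitoLite never encounter ConA.

Ordinary single staining is therefore correct. Add 1 µL of the appropriate dye to each vial, incubate for about two hours in the dark at room temperature, and dilute to 1 mL with PBS. For each run, divide the fluorescent concentration by the scatter concentration and multiply by 100.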